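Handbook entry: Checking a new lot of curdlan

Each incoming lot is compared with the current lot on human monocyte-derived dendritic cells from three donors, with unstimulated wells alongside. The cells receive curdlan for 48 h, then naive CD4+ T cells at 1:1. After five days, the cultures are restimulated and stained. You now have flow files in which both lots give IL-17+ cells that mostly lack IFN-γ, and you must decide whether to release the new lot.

Most people would first compare the lots directly, and that is right here.

1. Read the priming time. T cells added within a few hours start responding before dectin-1 signaling has activated TGF-β, which inflates IFN-γ co-production. These dendritic cells had 48 h, so extra timing controls are unnecessary.
2. Calculate total IL-17+ frequency and double-positive cells divided by all IL-17+ cells, because either can change independently.
3. Compare lots within each donor, because donors differ at baseline.
4. Release the lot if both measures meet the usual tolerances. Record the priming time so that later checks match.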